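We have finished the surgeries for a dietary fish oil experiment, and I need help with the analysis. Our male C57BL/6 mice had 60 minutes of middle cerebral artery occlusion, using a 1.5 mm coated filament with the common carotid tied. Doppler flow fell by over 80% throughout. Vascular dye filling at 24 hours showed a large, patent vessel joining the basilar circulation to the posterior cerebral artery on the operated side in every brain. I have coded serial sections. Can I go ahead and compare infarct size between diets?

A hurried comparison of raw infarct volumes would count swelling as dead tissue, so correct for edema. Otherwise, your ordinary analysis is appropriate.

Tying the common carotid causes trouble when the posterior cerebral artery lacks its basilar connection, as it does in about half of C57BL/6 mice. Added hippocampal and thalamic infarcts can then double the lesion, and the remedy is an open carotid with a pterygopalatine tie and a short coating. Your dye filling shows that the connection was present in every animal, and your coating was already short. You have no reason to repeat the surgery or exclude mice because of the tie.

Trace the coded sections and multiply summed areas by section spacing to obtain volumes. For each mouse, compute 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Then unblind and report the difference between diets with a confidence interval.

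Reports on posterior injury vary among laboratories, so look at the hippocampus and thalamus as you trace to confirm that they were spared.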